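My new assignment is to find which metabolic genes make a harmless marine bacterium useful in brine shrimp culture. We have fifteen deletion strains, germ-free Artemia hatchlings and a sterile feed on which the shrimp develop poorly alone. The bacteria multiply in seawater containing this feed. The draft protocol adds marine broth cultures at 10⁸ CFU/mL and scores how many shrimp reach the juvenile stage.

Brine shrimp eat bacteria, so this draft serves them a meal prepared in rich broth. That meal could replace the very nutrients a mutant fails to provide on our feed. Washing would leave the cells' contents intact, and following up only the hits would miss any strain that was fully masked.

I need the biomass to form in the rearing vessels. I will try the parent at 10³, 10⁴, 10⁶ and 10⁸ CFU/mL against uninoculated controls, then screen all fifteen at the lowest dependable dose. Assuming that is 10³, each 10 mL culture will include 100 µL of washed cells at 10⁵ CFU/mL. Feed stays equal throughout.

What if some mutants grow badly? I will measure that by plating seawater and rinsed shrimp through late development. Stalled shrimp with normal counts would justify complementation. Stalled shrimp with low counts would send me to intermediate doses.

I am borrowing from sparse mosquito evidence, with a probable but unproven mechanism. I will keep a parallel 10⁸ set to see whether heavy inoculation rescues defects in Artemia too.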